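A substance can be harder to detect in a mixture than alone, because its neighbors obstruct the measurement. DNA repair enzymes, for instance, work well on immobilized DNA when purified, yet look weak in crude nuclear extract, and weaker as more extract is added. Other proteins probably cover the DNA.

Likewise, enzymes that detect a sugar polymer from diatoms can miss it entirely in concentrated culture medium, possibly because other polymers inhibit them. In both cases, concentrating the target also concentrates the trouble.

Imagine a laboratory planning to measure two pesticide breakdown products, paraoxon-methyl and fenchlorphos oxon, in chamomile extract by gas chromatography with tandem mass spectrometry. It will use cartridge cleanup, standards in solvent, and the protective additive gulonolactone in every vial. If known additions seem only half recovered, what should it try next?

This is another mixture measured against something pure. Chamomile's constituents, like the bystander proteins and polymers, could be muting a target that is still there, and redesigning the extraction would then waste weeks.

Chemists expect such compounds to read high in plant extracts, yet in one herbal preparation these two can read about half, even with gulonolactone in samples and standards alike. The additive helps other pesticides, but together with the extract it may cause this loss.

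To test chamomile, spike it before and after cleanup, and run both against solvent standards, with and without gulonolactone. If even the later spike reads low, try omitting the additive or calibrating in blank extract. Then require 70–120% recovery of an independent spike at the legal limit.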